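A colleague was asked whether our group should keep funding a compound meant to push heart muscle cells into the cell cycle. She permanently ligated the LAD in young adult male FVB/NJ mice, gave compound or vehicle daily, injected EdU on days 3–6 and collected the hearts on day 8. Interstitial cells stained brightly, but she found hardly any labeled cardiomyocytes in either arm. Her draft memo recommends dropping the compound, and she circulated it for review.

The memo should wait, because the label was gone before most of the response would have begun. In these mice, cardiomyocyte DNA synthesis is highest at about days 12–15. First-week injections yield a tenth of that level or less, leaving too few positives to reveal even a useful enhancement. Bright interstitial nuclei establish only that EdU reached the heart.

The timing rests on limited evidence, and a drug could move it. She should therefore pilot staggered four-day windows over three weeks in both arms, including days 12–15. Each cohort should receive 200 µg EdU intraperitoneally per day and be harvested two days after its last dose.

She should identify cardiomyocyte nuclei with a Tnnt2 intronic probe and calculate the labeled percentage by zone for every mouse. Even at their peak, controls may reach only about 0.5% in the border and 2% in the infarct, so 20% counting error takes roughly 5,500 and 1,300 nuclei, respectively. The funding decision can then rest on whether the compound raises the curve, shifts it or leaves it unchanged.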